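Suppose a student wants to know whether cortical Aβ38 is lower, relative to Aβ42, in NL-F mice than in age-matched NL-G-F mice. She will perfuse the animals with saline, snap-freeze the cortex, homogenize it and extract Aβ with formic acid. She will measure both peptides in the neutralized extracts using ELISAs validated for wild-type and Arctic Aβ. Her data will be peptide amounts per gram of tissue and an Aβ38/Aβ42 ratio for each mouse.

**1. When does an Aβ38 result from these lines call for a comparison of fixatives?**

It does when halos or missing signal are being interpreted in formic-acid-treated paraffin sections. There, NL-G-F plaques have Aβ38 halos after paraformaldehyde and look compact after Bouin's or Davidson's. On slim evidence, NL-F plaque Aβ38 shows up after Bouin's but not after paraformaldehyde. Fixing the two hemispheres differently reveals such dependence.

**2. Does her experiment need that comparison?**

It does not. Her cortex goes from the freezer into the homogenizer without ever being fixed. She uses formic acid, but only to extract the peptides. Whatever explains the differences between fixed sections, a fixative cannot affect a sample it never touches.

**3. How should she interpret a lower ratio in NL-F mice?**

She should take it to mean less extractable Aβ38 relative to Aβ42. The ordinary checks on standard curves, recovery and quantification limits apply, and each mouse counts as one replicate. With those satisfied, she should compare the lines directly as planned.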